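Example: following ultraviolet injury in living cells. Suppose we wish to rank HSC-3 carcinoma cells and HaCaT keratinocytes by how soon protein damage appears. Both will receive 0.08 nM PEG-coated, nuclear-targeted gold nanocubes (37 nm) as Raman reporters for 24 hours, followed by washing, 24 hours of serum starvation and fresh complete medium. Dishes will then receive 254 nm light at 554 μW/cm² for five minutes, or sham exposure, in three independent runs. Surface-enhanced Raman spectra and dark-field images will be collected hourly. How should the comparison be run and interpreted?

Gold absorbs at 254 nm, so first consider whether the reporters could alter the injury. The exposure delivers about 166 mJ/cm², a heavy dose that proteins and nucleic acids absorb directly. Each cube intercepts light over roughly 0.003 µm². Even a few thousand per cell would shade only about 10 µm² of a footprint of several hundred, so unequal uptake would change the dose by a few percent. Heating at this irradiance is negligible. Some photochemistry at the gold surface is possible, but both lines carry the same coated particles, and it would have to differ substantially between them to overturn an order measured in hours. The cubes are therefore unlikely to decide the ranking.

Irradiate both lines at matched confluence, with lids off and the same thin layer of buffer, and handle the shams identically. Record a baseline, then collect hourly spectra from multiple cells per dish at fixed laser settings. Follow the disulfide band near 500 cm⁻¹ and the aromatic and amide bands, using band ratios so that particle loading does not masquerade as damage. Use the dark-field images to track particle position, shrinkage and blebbing.

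Define onset beforehand as the first sustained departure from that line's own time-matched sham, and treat each run as one replicate. The line with consistently earlier onset shows protein damage sooner at this dose. If both change within the same hourly interval, report the order as unresolved.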